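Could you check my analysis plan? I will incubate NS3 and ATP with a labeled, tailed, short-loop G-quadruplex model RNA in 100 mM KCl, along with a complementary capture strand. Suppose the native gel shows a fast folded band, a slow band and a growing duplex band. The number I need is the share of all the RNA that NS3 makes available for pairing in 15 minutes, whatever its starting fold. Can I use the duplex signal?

Yes, use duplex as a fraction of the whole lane.

That readout misleads when it is taken to mean unfolding of the intramolecular quadruplex in particular. With NS3 and a three-tetrad model RNA with single-nucleotide loops in potassium, duplex builds up as the intermolecular form is depleted, while the intramolecular band shows no measurable fall. You, however, are asking how much RNA becomes available from any fold. Every captured strand counts toward that answer, so its origin doesn't matter.

Set up matched reactions with and without NS3, and sample both at time zero and at 15 minutes. Run a duplex marker alongside to locate the product. In each lane, divide the duplex intensity by the summed intensity of all RNA species. Keep the slow band in that sum, since it is part of your total RNA.

Take the rise in this fraction over the incubation and subtract the rise with capture strand alone. Report the difference as the fraction of total RNA that NS3 made available for pairing.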